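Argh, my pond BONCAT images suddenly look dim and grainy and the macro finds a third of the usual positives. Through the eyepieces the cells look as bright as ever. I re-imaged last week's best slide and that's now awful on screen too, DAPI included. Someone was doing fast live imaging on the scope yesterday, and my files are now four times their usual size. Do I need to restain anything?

No, don't restain. Your slides look fine by eye, so the problem is in the acquisition, and my best bet is that the camera binning has gone from 2×2 to 1×1. That gives four times as many pixels, each collecting a quarter of the light, which explains the bigger files and the dim, grainy images. Cells also cover four times as many pixels, so your macro's size limits will be wrong along with its intensity threshold.

1. Open a good old file and a new one in Fiji and compare their metadata through Bio-Formats. If the width and height in pixels have both doubled over the same field of view, it's binning.

2. Restore the old settings. Many acquisition programs can reload them directly from an old image, which is the safest way to catch everything.

3. Check exposure, gain, bit depth and readout mode in each channel. Fast live imaging often uses short exposures and a faster, noisier readout, and those may have been left behind too.

4. If the images are still dim, check that the light path sends 100% to the camera, and that the software isn't turning the illumination down during capture.

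5. Re-image last week's best slide on a fresh field, along with a killed control, and run the macro unchanged. You should get roughly the old percentage, allowing for a little fading. If you don't, ask yesterday's user or the facility manager what else was changed, including any camera swap.

I'd retake the affected images, keeping the slides cold and dark until then. If any slides are gone, summing pixels 2×2 in software (in 32-bit, to avoid clipping) recovers some quality, but you'll need a new threshold from controls imaged the same way, and the dimmest positives may still be lost.

Once it's working, save your settings as a named preset and have the macro check image dimensions, so it warns you next time.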